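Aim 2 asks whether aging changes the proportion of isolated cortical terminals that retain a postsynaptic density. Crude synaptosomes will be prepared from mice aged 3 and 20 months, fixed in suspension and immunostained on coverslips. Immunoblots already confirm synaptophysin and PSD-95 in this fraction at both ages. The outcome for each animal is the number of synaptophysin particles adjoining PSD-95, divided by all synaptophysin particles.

A quick count would score unrelated particles stuck together as synapses, so a difference in stickiness could pass for an age effect. Even short, cold, glycine-quenched formaldehyde fixation causes such clumping, and size filters miss small pairs.

Samples will therefore receive 2.5 mM ethylene glycol bis(succinimidyl succinate), or EGS, in PBS for 10 minutes, followed by 50 mM glycine, pH 7.0, for 30 minutes at 4°C. The negatively charged particles will attach to polylysine-coated glass for one hour without centrifugation. Because aggregation also occurs without fixative, pelleting and waiting will be minimal and matched between ages.

Three controls will precede the age comparison:

1. Brightfield size distributions must match those of equally loaded unfixed aliquots, since support for EGS is only qualitative.
2. Pairing must remain stable on further dilution, indicating few chance neighbors.
3. Parallel coverslips will be stained for the largely exclusive markers VGLUT1 and VGAT to reveal existing aggregates, which the other controls miss.

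If double-positive particles are common or differ with age, pairing will not be interpreted biologically.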